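Two days after an essential bacterial gene is edited, cells with damaging changes can still turn up in sequencing, probably because spare enzyme capacity delays the harm. Counting them then overstates how many changes the gene tolerates.

Algae stored in darkness can likewise mislead. A quick fluorescence reading of their potential efficiency looks healthy, even when they can no longer sustain photosynthetic electron flow under light. Both readings are taken short of the test that matters.

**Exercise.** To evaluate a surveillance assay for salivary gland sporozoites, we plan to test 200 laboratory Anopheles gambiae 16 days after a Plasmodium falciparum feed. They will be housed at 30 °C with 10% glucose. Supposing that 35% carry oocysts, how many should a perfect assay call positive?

**Solution.** Oocysts, like lingering edits or residual fluorescence, show presence with a hurdle still ahead, so they can promise too much. Predicting 70 positives would make a perfect assay seem to miss most infections.

The size of the gap has to be known from measurement. Heat damages even established infections: the share of oocyst carriers that ever become gland-positive is near 100% at moderate temperatures, plunges above 28 °C, and is roughly 14% at 30 °C. Expect 200 × 0.35 × 0.14, or about ten. Since that factor rests on limited data, estimate it in companion mosquitoes, as plateau gland prevalence divided by oocyst prevalence, before judging the assay.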